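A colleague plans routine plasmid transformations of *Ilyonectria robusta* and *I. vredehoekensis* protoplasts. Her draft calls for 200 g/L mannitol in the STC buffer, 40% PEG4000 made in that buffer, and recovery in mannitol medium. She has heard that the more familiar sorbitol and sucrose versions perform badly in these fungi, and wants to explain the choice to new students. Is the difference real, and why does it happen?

Yes, it is real. With 40% PEG4000, mannitol gives some 10–40 transformants per 10 µg of plasmid, whereas an equal weight of sorbitol or sucrose gives few or none. At 20% or 60% PEG, all three do very badly. Regeneration does not predict the ranking, as *I. vredehoekensis* regrows several times better on sucrose.

The likeliest reading of the gap with sorbitol is that the identity of the sugar matters more than osmotic strength, because the two have the same nominal molarity. Sucrose is a different case, since that weight supplies only about half the molarity, which could be enough to account for its failure.

Where in the procedure mannitol acts remains a puzzle. It may shield protoplasts during exposure to PEG, or the gain may come from matching the recovery medium or from some crystals forming in the cold. She can offer those to her students as candidate explanations.

Her draft should go ahead unchanged for these two species, with a note to choose the sugar for other fungi by counting transformants.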